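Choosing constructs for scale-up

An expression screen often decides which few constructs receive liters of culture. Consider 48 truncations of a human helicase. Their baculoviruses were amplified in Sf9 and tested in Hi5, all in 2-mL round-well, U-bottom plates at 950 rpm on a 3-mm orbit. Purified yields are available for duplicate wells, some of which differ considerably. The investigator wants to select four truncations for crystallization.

A ranking by mean yield is useful only if the cultures were comparable, and at 950 rpm they may not have been. Hi5 and infection-swollen Sf9 can settle at speeds that support healthy Sf9, since sedimentation velocity increases with the square of diameter. A low yield could thus reflect a weak virus stock, a settled expression culture or a poor construct. Averaging cannot separate these causes.

Repeat the screen at about 1,200 rpm, beginning with amplification. Repeating expression alone would carry uneven stocks forward. Amplify in 1.0 mL and express in 0.5 mL, with breathable seals at 27 °C and roughly 70% humidity, for up to about four days each.

Because support for this speed is narrow, confirm it on both Hi5 and swollen Sf9. There should be no sediment immediately after stopping, and resuspension should not raise the cell count in the upper liquid. Compare several titers and yields with flask cultures, and amplify weak stocks again. Then rank the truncations by their new yields and select the four to advance.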